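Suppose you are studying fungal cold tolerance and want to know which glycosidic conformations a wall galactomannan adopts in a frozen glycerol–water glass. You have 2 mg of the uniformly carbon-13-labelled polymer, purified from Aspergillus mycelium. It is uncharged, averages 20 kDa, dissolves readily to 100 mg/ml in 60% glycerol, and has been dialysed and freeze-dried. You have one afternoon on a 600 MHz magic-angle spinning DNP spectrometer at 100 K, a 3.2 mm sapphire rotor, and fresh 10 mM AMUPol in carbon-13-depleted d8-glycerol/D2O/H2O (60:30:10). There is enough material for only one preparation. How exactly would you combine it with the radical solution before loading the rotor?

Two milligrams at 100 mg/ml needs 20 microlitres, and a 3.2 mm sapphire rotor typically holds a little more than that, depending on the plug. So essentially all the material can go in as a true solution, within the solubility you already know.

For intact cell walls, one would usually wet the solid with a little radical solution. Here you want the conformations of a soluble polymer in a glass, and a damp paste could retain contacts and torsion angles imposed by freeze-drying. Dissolving lets the chains relax and brings the radical evenly among them.

Would that proximity cost too much signal? Some carbons near AMUPol will be bleached, but at 10 mM the enhancement should easily outweigh the loss. A neutral polysaccharide has no obvious reason to concentrate the radical, and dialysis should have removed small reductants and salts. I see no reason to change the concentration.

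The polymer adds roughly four molar nonexchangeable protons to the solvent's eleven or so, which should be tolerable. Glycerol overlaps the sugar region, but yours is depleted in carbon-13 against a uniformly labelled solute. Chains may touch at this concentration, yet ready solubility argues against aggregation, and 60% glycerol should vitrify without ice forcing them together. The main practical risk is losing viscous liquid during transfer.

I would put all 2 mg in a small low-binding tube and add 22 microlitres of the radical solution as supplied. Stir gently at room temperature, allow fifteen to twenty minutes for dissolution, and spin briefly. Check that it is clear and free of gel specks, then centrifuge it into the rotor through a trimmed pipette tip to minimise losses. Fit the plug and cap, and insert it into the cold probe to freeze promptly. I am confident this is the right use of your single preparation, though the exact enhancement cannot be predicted.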